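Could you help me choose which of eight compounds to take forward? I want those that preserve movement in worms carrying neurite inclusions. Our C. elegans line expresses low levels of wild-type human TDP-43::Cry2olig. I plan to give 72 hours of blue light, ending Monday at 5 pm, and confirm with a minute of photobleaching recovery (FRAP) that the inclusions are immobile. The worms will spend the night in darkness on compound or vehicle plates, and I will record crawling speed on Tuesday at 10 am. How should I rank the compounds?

Your recordings begin seventeen hours after the light goes off. Neurite inclusions of this kind persist through six dark hours with no FRAP recovery, yet fade gradually and are gone at roughly twelve. A one-minute measurement cannot detect so slow a loss, so you could be ranking compounds in worms that no longer have inclusions. Results differ between labs, which is why the plan includes a check of your line.

1. Move the 72-hour exposure so that it ends on Tuesday morning. Start dosing and testing at lights-off, and finish within six hours. If the compounds need longer to act, you could dose during illumination, though they might then alter inclusion formation.

2. Before screening, count inclusions along a fixed length of intact neurite at lights-off, at 6, 12 and 24 hours, and at the time your last recording would end. Hold imaging settings constant and include age-matched unilluminated siblings. Use a separate cohort each time, because blue imaging light can reactivate Cry2olig.

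3. If counts stay well above those of the siblings, you can work anywhere within the period measured. If they drop toward that baseline, finish before the drop. The counts will not tell you whether inclusions disassemble or are degraded or expelled, and that question is unsettled.

4. Run the same strain kept dark and illuminated Cry2olig-only worms on both compound and vehicle. The fusion impairs movement without light, and Cry2olig alone mildly impairs crawling, so a compound could improve speed for reasons unrelated to induced inclusions.

5. For each compound, calculate the speed gain over vehicle at the same time after lights-off, and compare it with the gains in both control groups.

Treat any recordings made after the decline as a separate recovery experiment. Advance the compounds whose benefit most exceeds that in the controls while inclusions are still present.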